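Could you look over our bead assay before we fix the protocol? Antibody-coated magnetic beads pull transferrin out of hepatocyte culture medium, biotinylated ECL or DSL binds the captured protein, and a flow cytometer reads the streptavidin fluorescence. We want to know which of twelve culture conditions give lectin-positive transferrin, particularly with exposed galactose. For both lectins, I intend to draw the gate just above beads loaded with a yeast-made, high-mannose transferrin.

Test those yeast-loaded beads against buffer-only beads before drawing either gate. Beads use the same recognition as an array, where ECL, like GSL-1 and EEL, can bind yeast protein with no detectable galactose. ECL and GSL-1 may even favor it over galactosylated protein, so your gate could exclude real positives. Findings are sparse and inconsistent across laboratories, so let your measurement decide. Judge each lectin separately, since the yeast material can serve for DSL if it proves negative there.

For ECL, treat your hepatocyte transferrin with β1-4-galactosidase alongside a mock reaction, and verify galactose removal independently. Match bead loading with a second antibody, and titrate to find where fluorescence still increases with input. Take one median fluorescence value per replicate digested well, then gate at the mean of those values plus three standard deviations. Investigate first if they lie far above buffer.

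A condition counts as positive when it exceeds the gate and digestion lowers its signal. Include microvirin too, because ECL binding alone is ambiguous wherever high-mannose glycans are present.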